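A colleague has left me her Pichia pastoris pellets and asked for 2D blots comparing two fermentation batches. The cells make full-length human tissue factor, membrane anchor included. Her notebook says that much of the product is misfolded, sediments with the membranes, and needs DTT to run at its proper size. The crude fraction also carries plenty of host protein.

Leaving detergent out of every wash comes first, however dirty the pellet looks. Triton X-100 can make anchored, disulfide-linked aggregates clump further, until focusing buffer won't dissolve them and I spin my product away. I'll take the membranes straight up in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, mix for an hour at room temperature, and clarify. The effect isn't established for this protein, so I'll boil the residue in SDS with DTT and blot it beside an equal share of extract.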